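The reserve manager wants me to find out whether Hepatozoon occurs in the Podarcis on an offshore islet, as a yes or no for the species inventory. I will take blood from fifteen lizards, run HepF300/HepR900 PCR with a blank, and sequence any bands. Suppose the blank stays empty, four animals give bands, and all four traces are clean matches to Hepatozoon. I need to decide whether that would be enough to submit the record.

What could a single trace get wrong? With these primers, a Podarcis carrying both Hepatozoon and an eimeriorinid can read as Schellackia or Lankesterella alone. If I had such a read and used it to rule out Hepatozoon, I would be claiming more than it shows. I would have to leave Hepatozoon undetermined in that animal and retest by melt-curve qPCR.

Here, though, all four sequences would be Hepatozoon itself, and its presence is the whole question. One sequenced PCR is enough to establish that the parasite read is there. Even if one of those lizards also carried an eimeriorinid, its Hepatozoon would be just as real. Further infections among the eleven animals without bands could not change the answer either, since the inventory asks for no percentage and no list of uninfected individuals.

So I have no reason to book the qPCR machine. I will inspect the chromatograms and database matches as I normally do, archive the four sequences with their collection details, and tell the manager to list Hepatozoon as present on the islet.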